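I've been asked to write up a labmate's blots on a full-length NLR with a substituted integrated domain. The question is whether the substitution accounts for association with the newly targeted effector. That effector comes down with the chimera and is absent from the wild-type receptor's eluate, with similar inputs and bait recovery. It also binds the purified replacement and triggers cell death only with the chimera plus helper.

Could the unchanged parts of the receptor explain this band? That is a concern when an effector already associates with the parent, as the original effector does, and might keep doing so after a swap. Here the wild type contains all those same parts and fails to recover the new effector. I already have the comparison I need, so I won't request a deletion construct for this claim. I'll write that the substitution confers association, and that direct binding and helper-dependent cell death support recognition of the new target.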